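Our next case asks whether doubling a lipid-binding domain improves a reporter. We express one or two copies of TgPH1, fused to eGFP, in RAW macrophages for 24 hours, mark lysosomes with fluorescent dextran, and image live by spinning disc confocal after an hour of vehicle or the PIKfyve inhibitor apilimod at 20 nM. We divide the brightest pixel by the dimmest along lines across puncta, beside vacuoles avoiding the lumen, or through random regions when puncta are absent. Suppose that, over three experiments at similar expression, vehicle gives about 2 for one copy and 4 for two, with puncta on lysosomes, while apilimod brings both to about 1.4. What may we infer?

Let's begin with what this ratio gives when nothing binds. We pick the brightest and dimmest pixels, so noise and uneven cytoplasm guarantee a value above 1. Could that, or the eGFP tag, mimic binding? It would have to produce fourfold peaks on lysosomes that disappear with apilimod. Both constructs carry the same tag, and both reach about 1.4 with the drug, so a tag or noise effect that large is implausible. Similar expression also makes their noise comparable. Any extra unevenness in vacuolated cells would raise the treated ratio, making us underestimate the loss, and avoiding lumens removes the worst source of falsely dim pixels.

Next we ask whether our lines are comparable. With vehicle we aim at puncta, whereas with apilimod we sample beside vacuoles or at random. That bias does not cancel, and it can exaggerate the numerical drop. However, we use random lines because the puncta have gone, which is itself the response. For selection to explain everything, we would have to overlook bright puncta or vacuole rims in treated cells, which is unlikely at fourfold contrast. The comparison of one copy with two under vehicle uses the same selection rule anyway.

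We may therefore infer that the tandem is the better reporter in these macrophages, giving about twice the measured lysosomal contrast while remaining sensitive to PIKfyve inhibition. This fits stronger membrane binding through avidity and supports its use for following PIKfyve-dependent lipid, most plausibly PI(3,5)P2. We should read 1.4 as probably near the measurement floor, without taking it as evidence of residual binding. The change from 2 to 4 does not measure affinity or lipid abundance, and apilimod alone does not establish exclusive lipid specificity, but the practical choice is the two-copy probe.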